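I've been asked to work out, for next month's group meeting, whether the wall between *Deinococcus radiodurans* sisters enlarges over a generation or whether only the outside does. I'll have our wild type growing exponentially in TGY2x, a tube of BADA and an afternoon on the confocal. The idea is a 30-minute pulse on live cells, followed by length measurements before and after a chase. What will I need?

Above all, I need to see the wall I'm being asked about. This pulse can leave septa dark, and dark wall still expands, so green alone could steer me to the wrong answer. Nile Red will show me where those septa are, though it won't report synthesis.

I'll shake the cells at 30 °C with 31 µM BADA, add 15 µM Nile Red at minute 15, and rinse in medium at minute 30. One aliquot goes straight onto the microscope, with the channels inspected separately because red is noisier. A two-laser movie could stop growth, so the rest goes back into the incubator for about 130 minutes before I sample again.

Both times I want freshly separated pairs: elliptical, unnotched and without new septa. My starting pairs must be green all round with red-only septa. I'll fit ellipses to the membranes and compare green and red-only lengths, ignoring septa made during the chase. Longer red-only stretches will mean septal wall expanded, whether before or after it became outer wall.

This isn't proven to be the best way to map growth, but it's workable. I'm ordering Nile Red today.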